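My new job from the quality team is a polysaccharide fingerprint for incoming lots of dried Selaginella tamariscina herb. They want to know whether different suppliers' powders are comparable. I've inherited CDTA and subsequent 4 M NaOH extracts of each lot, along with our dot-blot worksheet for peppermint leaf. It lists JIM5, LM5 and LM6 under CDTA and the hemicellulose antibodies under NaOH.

This herb is a spikemoss, so I expect its pectin epitopes mostly in NaOH. Copying the peppermint layout could leave me comparing near-blanks and calling the lots alike.

I'll give NaOH first claim on every pectin antibody. That includes JIM5, which can still pick up homogalacturonan after ester-stripping alkali, with LM19 alongside as backup.

Evidence across spikemoss species is thin, so I'll also blot CDTA initially. From unsaturated dots at matched starting wall mass, I'll divide NaOH signal by the summed signals, and retire only combinations that consistently add almost nothing.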